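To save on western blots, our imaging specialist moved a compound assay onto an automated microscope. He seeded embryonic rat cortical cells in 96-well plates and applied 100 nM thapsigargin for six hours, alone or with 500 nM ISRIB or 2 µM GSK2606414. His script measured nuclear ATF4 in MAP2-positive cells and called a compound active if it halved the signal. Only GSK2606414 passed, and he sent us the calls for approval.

The ISRIB call should wait. Unlike the PERK inhibitor, ISRIB can spare most neuronal ATF4 while partly relieving the block on translation, so this script could miss its action. Reanalyze the MAP2-negative cells, where ATF4 should fall, as it does in HEK293 cells. Then label sister wells with homopropargylglycine and image protein synthesis in neurons, including a cycloheximide control. If synthesis rises above that with thapsigargin alone, score ISRIB as active. This separation has limited support and is not seen by every laboratory, so confirm it on these plates.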